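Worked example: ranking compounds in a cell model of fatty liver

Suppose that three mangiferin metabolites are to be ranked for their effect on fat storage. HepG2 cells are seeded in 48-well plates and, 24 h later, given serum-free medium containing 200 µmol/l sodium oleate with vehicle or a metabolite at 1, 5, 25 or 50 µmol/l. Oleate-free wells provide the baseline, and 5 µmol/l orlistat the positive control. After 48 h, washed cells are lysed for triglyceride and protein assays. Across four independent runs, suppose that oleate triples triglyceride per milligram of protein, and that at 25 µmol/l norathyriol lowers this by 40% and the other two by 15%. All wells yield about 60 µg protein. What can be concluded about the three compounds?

A typical triglyceride assay releases glycerol from lipid and converts it to a peroxide-dependent colour. Dividing by protein gives fat stored per unit of attached cell material. With the oleate-free baseline set at 1, oleate gives 3, norathyriol gives 1.8, and the other two metabolites give about 2.55. The question is whether an inactive compound could produce those numbers.

Toxicity is one candidate, since 48 h without serum could leave cells vulnerable. However, dying HepG2 cells generally detach and are washed away, and leaky cells lose soluble protein. Killing sufficient to explain a 40% fall should therefore reduce protein recovery conspicuously, yet every well yields about 60 µg. Simple cell loss would also largely cancel in the ratio. Subtle metabolic stress remains possible, but that would be a mechanism for a real decrease in storage.

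Assay interference is another candidate, because norathyriol is a catechol-containing antioxidant that could suppress peroxidase colour formation. As a rough estimate, 250 µl of medium at 25 µmol/l contains 6 nmol of compound, while an oleate-loaded well might contain 10 to 20 nmol of triglyceride. Erasing 40% of that signal would require much of the entire dose to survive incubation and washing in reactive form. Retention of a small fraction is far more likely. An inactive compound should therefore read close to 3.

The results support the conclusion that all three metabolites reduce triglyceride accumulation, with norathyriol the most effective at 25 µmol/l and the other two weaker and tied. Norathyriol removes about 60% of the oleate-induced excess, compared with roughly 23% for the others, without evident cell loss. Ranking by potency requires the full concentration curves, and these measurements do not distinguish reduced uptake or esterification from increased oxidation or export.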